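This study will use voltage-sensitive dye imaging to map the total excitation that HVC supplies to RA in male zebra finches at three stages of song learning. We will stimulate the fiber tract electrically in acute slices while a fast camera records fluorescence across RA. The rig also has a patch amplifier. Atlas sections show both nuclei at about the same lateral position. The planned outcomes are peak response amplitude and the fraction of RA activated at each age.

The natural first choice is a straight parasagittal slice through both nuclei. However, matching lateral positions do not keep the connecting axons in that plane. A straight fiber misaligned by θ crosses a slice of thickness t within t/tan θ, roughly 600 µm for a 300 µm slice at 26°. Fibers cut between the electrode and RA deliver no excitation, so the camera would show weak or silent regions that could be mistaken for developmental differences.

**Preparation.** We will bisect the brain and glue each hemisphere, medial face on the slope and dorsal side down, to a 26° ramp. From the 300 µm series, we will select the slice with the most incoming fibers and the largest RA profile, exceeding 600 µm.

**Validation.** Support for this angle is anecdotal, so pilot birds will each supply one flat and one tilted hemisphere. We will stimulate about 1 mm dorsal to RA and clamp neurons at −70 mV with fast inhibition blocked. A current will count as maximal when a threefold stronger stimulus leaves it unchanged. Single-fiber currents will come from successes at intensities producing 25–75% failures. We will adopt the plane giving larger maxima with comparable single-fiber currents. If the ramp brings no improvement, we will verify its direction and test adjacent angles. The geometry will then be fixed for all ages.

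**Imaging.** Staining, electrode distance and bath conditions will be held constant. At saturating stimulation, we will calculate peak ΔF/F and the fraction of RA pixels exceeding a preset noise threshold. Glutamate receptor blockade at the end will identify the synaptic component.

**Inference.** Both outcomes will be compared across ages with slices nested within birds. They will describe the surviving projection, since even oblique slices lose some fibers. We will not convert fluorescence into input counts.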